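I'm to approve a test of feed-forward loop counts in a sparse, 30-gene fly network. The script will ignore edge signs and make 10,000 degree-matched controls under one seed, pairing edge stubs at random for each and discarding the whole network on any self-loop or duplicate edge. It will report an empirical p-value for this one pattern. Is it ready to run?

One run supplying its own uncertainty makes me pause, since internal checks miss whatever stays constant. Two ways of fitting retinal fluorescence decays can each pass inspection and still give different lifetimes. With motifs, the danger is that edge switching carries structure from one control to the next, so even 10,000 can give significance that a rerun won't reproduce.

That requires memory between networks, and this script has none. Each attempt begins from bare stubs, and rejecting invalid networks whole gives exact, independent sampling. Another seed should add only ordinary sampling error. The script also tests the count I'm asked about, so I won't be mistaking a share for a number.

I'll approve the single run and report fold enrichment with p = (b + 1)/10,001, where b controls match or exceed our count.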